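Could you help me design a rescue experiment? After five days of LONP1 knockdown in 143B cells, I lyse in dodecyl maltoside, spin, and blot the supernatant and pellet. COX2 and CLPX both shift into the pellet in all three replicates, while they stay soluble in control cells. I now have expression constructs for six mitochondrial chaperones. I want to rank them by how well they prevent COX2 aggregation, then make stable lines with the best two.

The usual approach would be to rank the constructs by how much they shrink the COX2 pellet, but that pellet may contain little resistant aggregate. COX2 is an integral membrane protein. It can sediment after mild detergent extraction yet be largely released by sonication, while aggregated matrix proteins stay insoluble. Your winner might simply make COX2 easier to extract, so settle this before ranking anything.

1. Lyse control and knockdown cells at 2 mg/mL protein in buffered saline with protease inhibitors and 1.5% dodecyl maltoside for 30 minutes on ice.
2. Reserve some input and halve each lysate. Sonicate one half in the detergent, before any spin, starting with eight 5-second pulses on ice. Avoid warming and foam. This is the step that could change your project.
3. Centrifuge both halves at 20,000 × g for 15 minutes at 4°C and save the supernatants.
4. Wash the pellets twice with PBS. Mix each vigorously for an hour in its original lysate volume of buffered 8 M urea with 1% SDS.
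5. Blot equal volumes and calculate pellet/(pellet + supernatant). Confirm that the fractions add up to the input. Record total COX2 separately, since losing the protein also shrinks its pellet band.

Choose a power that leaves CLPX in the knockdown pellet while SOD2 and VDAC are extracted. Evidence for this behavior covers very few proteins, so check it in your cells by adding pulses until the COX2 share levels off with those controls intact.

If the excess over control survives sonication, aggregation is supported, and you can rank the chaperones by how far they lower that excess relative to empty vector. If it disappears while CLPX stays put, you would be rescuing detergent-insoluble but sonication-sensitive COX2, which could reflect loose aggregates or poorly extracted membranes. Carry both halves through the screen, and postpone the stable lines until you know which you are measuring.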